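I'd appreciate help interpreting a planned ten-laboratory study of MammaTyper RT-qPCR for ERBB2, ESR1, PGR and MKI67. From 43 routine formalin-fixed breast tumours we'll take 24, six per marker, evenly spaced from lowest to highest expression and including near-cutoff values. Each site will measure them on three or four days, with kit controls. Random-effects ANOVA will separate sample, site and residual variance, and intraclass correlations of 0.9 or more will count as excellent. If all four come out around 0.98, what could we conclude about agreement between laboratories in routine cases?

The first thing to compare is your panel with routine patients, because an ICC depends on the spread of the samples as well as on measurement error. Selecting across the full range can increase that spread. At 0.98, sample variance is 49 times the combined site and residual variance, whereas 0.9 requires nine times. Your selection would therefore need to inflate variance more than fivefold to change the verdict.

That seems unlikely. As a rough calculation, 43 normally distributed values span about 4.4 standard deviations, and six evenly spaced points across that range have about 2.7 times the population variance. Correcting for that takes 0.98 to about 0.95. If all 24 tumours are measured for every marker, inflation should be smaller still, since you are using over half of a routine series. ESR1, PGR and ERBB2 also vary widely in ordinary practice. MKI67 has a narrower range and is the one I would check most closely.

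The other question is which errors cancel. Reference genes and kit calibrators remove much of the variation in RNA input and instrument response, while remaining laboratory offsets count against your ICC, provided site variance is in its denominator. Shared material, however, cannot reveal differences in local fixation, and centrally prepared RNA would also leave extraction untested. That limits the steps your claim covers without undermining the measured agreement.

You could conclude that quantitative agreement between laboratories is excellent for the steps each site performed, and very likely remains above 0.9 in routine cases of comparable tissue quality. Report the site and residual standard deviations in Cq units, and recalculate the ICCs using the spread of all 43 tumours as a check. Also report agreement of positive and negative calls, since tumours very close to a cutoff can still switch category with a highly reproducible assay.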